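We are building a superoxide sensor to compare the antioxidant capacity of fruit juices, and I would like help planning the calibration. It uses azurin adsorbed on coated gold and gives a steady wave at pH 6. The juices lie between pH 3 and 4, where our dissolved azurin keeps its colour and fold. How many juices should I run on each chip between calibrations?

Find out first whether a chip survives even one. Acid that spares dissolved azurin could permanently inactivate it on your coating, and the lost response could pass for antioxidant activity. Take fresh chips from pH 6 to progressively more acidic buffers, one chip per value, for the intended exposure time. Back at pH 6, divide each final baseline-subtracted peak area by its initial value, and compare with chips swapped only at pH 6. Discard unrecovered chips. Buffer juices and standards to one pH within the range that recovers, and only then set your calibration interval from the drift.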